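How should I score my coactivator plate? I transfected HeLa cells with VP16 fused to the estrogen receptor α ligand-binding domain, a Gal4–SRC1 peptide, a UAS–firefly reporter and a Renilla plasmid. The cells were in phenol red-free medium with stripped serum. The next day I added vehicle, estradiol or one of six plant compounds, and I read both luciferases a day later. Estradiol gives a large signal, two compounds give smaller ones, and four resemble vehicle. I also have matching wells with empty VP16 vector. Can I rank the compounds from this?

Most people would normalize to Renilla and compare each compound with vehicle, and that is the right approach here.

This layout can mislead when the receptor works as a heterodimer with RXR. With FXR, for example, real recruitment can stay invisible until an RXR plasmid is cotransfected, even though Gal4 does the DNA binding. The cells may simply have too little RXR for the overexpressed receptor. Your construct, however, is estrogen receptor α, which forms homodimers and needs no RXR. You have no missing partner to supply, so go ahead with the plate you have.

1. Look over the raw Renilla counts. A sharp fall with one compound may indicate toxicity, which makes its ratio unreliable.
2. Divide firefly by Renilla in every well.
3. Divide each ratio by the mean ratio of the vehicle wells that received the same plasmids. This gives the fold change.
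4. Do the same calculation for the empty VP16 wells. A compound that raises the signal there is acting independently of your receptor fusion, so do not count that rise as recruitment.
5. Rank the remaining compounds by fold change, showing estradiol as the reference and reporting the spread among replicates.
6. Confirm the order in independent transfections. If you want to rank potency, run a concentration series, since one dose cannot separate potency from maximum effect.

Provided the controls are clean, report that two compounds promote recruitment of this SRC1 peptide and that four show no detectable recruitment at the concentration tested. That conclusion does not exclude binding, because an antagonist would also resemble vehicle in this format.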